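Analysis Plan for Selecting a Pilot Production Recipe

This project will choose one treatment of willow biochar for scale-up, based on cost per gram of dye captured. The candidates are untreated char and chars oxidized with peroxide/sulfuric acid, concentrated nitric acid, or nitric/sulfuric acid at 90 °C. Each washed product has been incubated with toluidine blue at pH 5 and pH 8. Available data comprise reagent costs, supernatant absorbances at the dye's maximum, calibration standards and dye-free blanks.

No adsorption percentage will enter the cost model until its assay passes spectral validation. The nitric treatments may leave char that leaches despite washing. The released material apparently binds dissolved dye and red-shifts it by some 35 nm, which blank subtraction cannot undo. A leaching product could thus falsely appear the most economical. This behavior is not established across feedstocks, so every candidate will be checked at both pH values.

We will prepare dye-free leachates at the assay dose and contact time and scan them alongside test supernatants and dye-only controls. Passing requires blank-corrected peak position and shape to agree with controls within replicate scatter. As a supplementary check, reasoned from the proposed mechanism, dye spiked into solid-free leachate must respond like buffer standards.

For passing conditions, percent adsorption will be 100 × (C0 − Cf)/C0, with C0 the control and Cf the residual concentration. Captured mass will be (C0 − Cf) times volume.

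Failing conditions will be reported with their spectra and excluded from the cost ranking, unless chromatography validated by spike recovery provides residual concentrations.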